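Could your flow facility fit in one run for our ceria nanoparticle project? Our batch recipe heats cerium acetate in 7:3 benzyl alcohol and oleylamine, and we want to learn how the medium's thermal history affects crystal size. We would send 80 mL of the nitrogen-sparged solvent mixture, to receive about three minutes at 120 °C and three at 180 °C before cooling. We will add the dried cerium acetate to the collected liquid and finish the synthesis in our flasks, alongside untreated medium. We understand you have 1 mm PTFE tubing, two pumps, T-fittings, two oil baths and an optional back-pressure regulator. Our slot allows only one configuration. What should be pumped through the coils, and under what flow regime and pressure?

The liquid going through the coils is only benzyl alcohol and oleylamine, since the cerium is added afterwards. Nothing should nucleate or coat the wall, so the usual reason for segmenting a nanoparticle run is absent.

Segmentation would still narrow the residence times. However, at 1 mL per minute, three minutes requires about 3.8 metres of 1 mm tubing, and hot solvent molecules should diffuse across the radius in a minute or so. I estimate a spread of roughly twenty percent, which is tolerable for comparing heated with unheated medium. A carrier oil could follow the product into the flasks, while nitrogen slugs would take up water and other volatiles and expand on heating. Either could alter the medium more than the spread does.

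The PTFE should withstand this mixture at 180 °C, but it also admits oxygen, which could produce benzaldehyde and then imine and water. For an ordinary wall thickness and these short times, I expect around a millimolar at most, against roughly 0.9 molar amine. That is probably comparable to impurities already present, and does not justify a second phase.

Benzyl alcohol boils near 205 °C, so bulk boiling is unlikely. Sparging does leave the liquid saturated with nitrogen, though, and that gas together with moisture and solvent vapour could form bubbles that shorten the hot residence. Slight back pressure should prevent this without straining the softened tubing. With cooling only to room temperature, I expect no solids to block the regulator.

I would fit the run in and pump the premixed solvent alone, as one continuous laminar liquid stream at 1 mL per minute, through 3.8 metres at 120 °C and 3.8 metres at 180 °C, followed by a cooling length and the regulator at about 2 bar gauge. It should take around ninety minutes. I would discard the first 10 mL and keep both feed and receiver under nitrogen. I am fairly confident in this configuration, though the treatment may prove to change crystal size very little.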